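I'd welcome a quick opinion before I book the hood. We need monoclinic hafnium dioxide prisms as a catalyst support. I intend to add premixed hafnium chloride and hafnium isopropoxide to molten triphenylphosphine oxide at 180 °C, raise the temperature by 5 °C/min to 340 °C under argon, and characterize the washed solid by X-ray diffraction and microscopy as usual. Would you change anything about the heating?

No, your schedule suits the job. The temperature at which these precursors go in matters in trioctylphosphine oxide, where a slow ramp gives monoclinic rods and addition at 340 °C gives roughly 4 nm dots that appear tetragonal by diffraction. Your solvent is triphenylphosphine oxide, however. In that solvent the ramp gives monoclinic prisms, and adding the powder hot makes essentially no difference to their size or shape. Since those prisms are what you want, book the hood, charge the flask at 180 °C and ramp as planned.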